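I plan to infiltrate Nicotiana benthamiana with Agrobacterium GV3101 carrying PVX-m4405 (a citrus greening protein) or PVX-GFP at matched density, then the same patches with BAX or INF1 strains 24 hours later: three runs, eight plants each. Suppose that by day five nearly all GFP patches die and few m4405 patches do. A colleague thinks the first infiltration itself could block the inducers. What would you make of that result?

In this assay, Agrobacterium delivers the PVX construct, the test protein starts to accumulate, and a second infiltration then supplies a trigger of cell death. BAX is a mammalian pro-apoptotic protein that also kills plant cells, while INF1 is an elicitin that provokes immune cell death.

A first infiltration can prime defences and reduce later T-DNA delivery, so your colleague's idea is reasonable. However, the GFP patches receive the same wounding, bacterial strain, density and viral vector, with the same 24-hour interval. If that treatment blocked the inducers, those patches would survive too. Nearly all of them die, which shows that both inducers still work after pretreatment. The first infiltration therefore cannot account for the difference.

Seen consistently across three runs of eight plants, your result would support the conclusion that m4405 suppresses BAX- and INF1-triggered cell death in N. benthamiana. Report the fraction of necrotic patches for each construct and inducer in each run, treating the plant as the unit of replication.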